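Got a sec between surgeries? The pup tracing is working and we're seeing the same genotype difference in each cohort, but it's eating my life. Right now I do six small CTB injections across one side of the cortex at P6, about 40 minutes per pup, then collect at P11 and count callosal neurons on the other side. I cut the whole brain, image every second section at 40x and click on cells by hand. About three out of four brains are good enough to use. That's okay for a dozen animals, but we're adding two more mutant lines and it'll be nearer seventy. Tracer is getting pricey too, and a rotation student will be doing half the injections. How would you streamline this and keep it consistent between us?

I'd cut the imaging and clicking first, since that's probably most of your time and you can test shortcuts on brains you already have. Keep P6 and P11 so the cohorts stay comparable.

Section only the block covering your counting region and injection sites, and check the injections at low power before going further. Image every sixth section or so at 10x or 20x, using fixed, landmark-matched strips from pia to white matter. Count with QuPath or Cellpose, checked against your hand counts in both genotypes. CTB is punctate, so segmenting on NeuN and scoring tracer within each cell usually works better, and gives you a denominator. Subsample your existing counts first to see how few sections preserve the effect.

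For surgery, pilot three sites against six in a few littermates, keeping the volume per site and counting opposite the injections. If labeling gets patchier or more variable, keep six, because lost brains cost more than tracer. Either way, a head mold, fixed coordinates from lambda and a second person handling preparation and recovery will speed things up. Load only what you need and freeze small aliquots, ideally from one lot. Fluoro-Gold is cheaper, but spreads more and would need revalidating.

For somatosensory cortex, you could also pilot two injections into the corpus callosum itself, about 460 nl of 0.5% CTB each, checking confinement to the tract at two hours. That may be quicker, though probably no cheaper. It catches axons that cortical injections miss, including transient ones, so you couldn't pool it with your old counts, and a targeting phenotype could disappear. Confirm your genotype difference before switching.

Go through your failed brains for the usual culprit, whether reflux, depth or placement, and put the fix in a one-page protocol. Have the student practice with dye, then match your labeling in four or five wild types. Each of you should inject all genotypes, blind and balanced within litters. Never split the work by line. Set exclusion rules now, based on the injection site rather than the cell count, and include injector and litter in the analysis.

Finally, run a power calculation from your current variance, allowing for smaller effects in the new lines. At your success rate, seventy pups gives about 52 usable brains, so check that's what you need before breeding.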